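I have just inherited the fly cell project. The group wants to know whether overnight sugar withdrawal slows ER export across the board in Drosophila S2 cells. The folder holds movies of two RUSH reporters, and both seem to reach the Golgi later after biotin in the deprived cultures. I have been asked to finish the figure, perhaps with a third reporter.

A third would still need biotin uptake and unhooking. If sugar withdrawal slows either, all three could arrive late despite normal export.

I need a different trigger, so I'll time an aggregating FKBP cargo released by its synthetic ligand. I also need something untriggered, so I'll tag the fly ERGIC-53 counterpart at its own locus and compare how quickly new puncta brighten. I haven't validated that proxy in S2 cells, so I'll first check that it detects an export block.

I'll write "general slowing" only if both additions agree with RUSH. If they look normal, my claim stays specific to those cargoes or that assay.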